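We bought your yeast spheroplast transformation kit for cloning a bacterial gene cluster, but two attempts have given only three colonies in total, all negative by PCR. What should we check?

Three colonies most likely means poor transformation efficiency. Often only a few percent of colonies carry the target, so three negatives say little about your design.

Before using more genomic DNA, transform 10 ng of a circular yeast plasmid with the same marker, omitting any 5-FOA. Expect at least several hundred colonies. If you get few, check the first two items; otherwise, go to the last two.

1. Spheroplasting may be incomplete or excessive. Sample every five minutes during digestion, comparing OD600 after dilution in 1 M sorbitol and in 2% SDS. Stop at a three- to fivefold difference.
2. The spheroplasts may be dying afterward. Spin gently, use wide-bore tips and fresh PEG, keep 1 M sorbitol in the plates and top agar, and pour at about 50 °C.
3. The genomic DNA may be sheared or scarce. Use 1 to 2 µg, measured by fluorometry, with fragments longer than the cluster. Confirm that any enzyme used does not cut inside it.
4. The vector may be wrong. Verify hook orientation, linearize between the hooks and use about 0.5 µg. If everything else passes and you use 50 bp hooks with 5-FOA, they may recombine too poorly, particularly with a GC-rich target. Try 1 kb arms on either side of the whole pADH1-URA3 cassette, cutting between promoter and gene so that reclosed vector still dies.

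Include yeast lysate spiked with source DNA when screening, since inhibition can hide positives. If the control plasmid still fails with fresh cells, send us the lot number and colony counts so we can investigate the kit.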